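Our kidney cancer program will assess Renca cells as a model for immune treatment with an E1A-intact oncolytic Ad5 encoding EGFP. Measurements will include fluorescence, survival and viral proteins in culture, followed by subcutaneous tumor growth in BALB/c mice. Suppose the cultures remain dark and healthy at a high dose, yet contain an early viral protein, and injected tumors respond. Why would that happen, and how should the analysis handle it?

This combination is established in B16 melanoma with the ZD55 backbone. At 1,000 PFU per cell there is essentially no EGFP or killing, and hexon is undetectable, yet cultures express E1A and gain surface MHC I and CD80. Injected subcutaneous tumors respond strongly through a process requiring CD8 T cells. Fluorescence and survival can therefore reject a useful immune model.

The cause is unsettled. Infection might halt after early gene expression, or virus might enter only a few tumor cells while its activity in host cells drives the response. Renca will need its own evidence, gathered as follows.

1. We will record fluorescence and survival at 1,000 PFU per cell, without using either to exclude the line.

2. To assess viral expression in dark cultures, we will blot for E1A one to two days after that dose. Uninfected cells will show background, cells washed and harvested immediately after exposure will show material carried in with the inoculum, and permissive human A375 cells will provide the positive control. Failed controls will trigger a repeat.

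3. New E1A will keep Renca a candidate for viral expression work. It will not separate widespread stalled infection from entry into rare cells. If only A375 is positive, that work will move to another line, without ruling out slight entry or a response in animals.

4. Since neither E1A nor the surface markers are established predictors, a small efficacy pilot will settle model choice. Immunocompetent mice bearing tumors of approximately 80 mm³ will receive 7.5 × 10^8 PFU in 50 μL intratumorally each day for five days, with growth compared against vehicle controls. The pilot uses animals, cannot identify the cells entered, and has yet to be weighed against other selection procedures.

5. If injected tumors respond, we will adopt Renca for the immune study regardless of its reporter signal.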